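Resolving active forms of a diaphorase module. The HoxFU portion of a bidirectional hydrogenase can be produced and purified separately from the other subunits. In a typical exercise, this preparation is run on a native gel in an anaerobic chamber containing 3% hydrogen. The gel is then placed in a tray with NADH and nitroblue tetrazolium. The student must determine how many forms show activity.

Chamber gas can hide active complexes when a stain depends on hydrogen oxidation, and such inventories call for a sealed vessel under 100% H2. Here, however, NADH supplies the electrons, and HoxFU has no hydrogen-splitting site. Extra hydrogen would reveal nothing more.

The ordinary tray procedure is therefore correct. Incubate the gel in the chamber, protected from light, and photograph it periodically until no additional purple bands develop. Treat a duplicate without NADH to reveal background color. Count the NADH-dependent bands and record their apparent masses.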